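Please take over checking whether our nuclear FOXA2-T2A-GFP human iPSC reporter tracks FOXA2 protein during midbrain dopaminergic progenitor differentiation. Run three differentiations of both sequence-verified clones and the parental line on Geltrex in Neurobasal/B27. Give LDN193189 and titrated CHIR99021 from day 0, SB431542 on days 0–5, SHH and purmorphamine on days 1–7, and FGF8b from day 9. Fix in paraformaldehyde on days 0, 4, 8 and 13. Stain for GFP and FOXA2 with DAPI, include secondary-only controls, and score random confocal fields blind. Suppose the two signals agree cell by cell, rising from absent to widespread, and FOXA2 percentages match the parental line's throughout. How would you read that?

Agreement between two nuclear stains could arise from the imaging itself, through bleed-through or antibody cross-reaction. Secondary-only controls cannot exclude all of this, but the parental line covers the gap. FOXA2 signal leaking into the GFP channel would appear in parental cells, while GFP masquerading as FOXA2 would not explain the same FOXA2 percentages in a line without GFP.

Tagging could also disturb FOXA2, since T2A leaves a short peptide on the protein and incomplete skipping produces some fusion product. Staining would not reveal either directly. However, two sequence-verified clones following the parental time course make a substantial effect on induction unlikely, and some fusion would not stop GFP from marking the right cells.

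The strongest candidate for a hidden failure is GFP persistence. The proteins are translated together but degraded separately, so GFP could outlast FOXA2, and a rising time course would barely test this. That would matter in a lineage that switches FOXA2 off. Midbrain floor plate progenitors, however, normally turn it on and keep it on, so onset and maintenance are the relevant behaviours. Any sizeable population that lost FOXA2 but retained GFP after SHH and purmorphamine withdrawal would also have appeared as GFP-only cells on day 13.

Finally, FOXA2 also marks floor plate outside the midbrain, as well as endoderm. Dual SMAD inhibition makes endoderm unlikely, and regional identity is separate from the question of whether GFP follows the protein.

The result can be read, with good confidence, as showing that the reporter faithfully marks FOXA2-positive cells at the sampled stages through day 13, with no evident disturbance of FOXA2 induction. The risk of being misled within that scope is low, and the work should go ahead as planned.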